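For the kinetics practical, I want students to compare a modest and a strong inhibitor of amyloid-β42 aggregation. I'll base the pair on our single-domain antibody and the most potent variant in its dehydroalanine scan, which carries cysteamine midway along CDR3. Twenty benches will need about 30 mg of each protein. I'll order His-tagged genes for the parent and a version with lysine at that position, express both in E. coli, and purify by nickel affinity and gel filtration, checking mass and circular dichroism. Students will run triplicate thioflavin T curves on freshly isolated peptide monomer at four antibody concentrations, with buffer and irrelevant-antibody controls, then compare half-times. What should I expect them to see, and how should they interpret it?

I expect sigmoidal curves, with the parent lengthening the half-time as its concentration rises and the irrelevant antibody staying close to buffer. I am much less sure that the lysine version will be the strong inhibitor, because it is not the molecule that won our scan.

Cysteamine addition to dehydroalanine gives thialysine. Its sulfur slightly changes the side chain's geometry and lowers the amine's pKa, but both residues should be mostly protonated in the assay, so that substitution alone worries me little. The backbone matters more. Forming dehydroalanine erases the stereocentre, and addition generally gives a mixture of D and L residues, whereas E. coli will install only L-lysine. A D residue midway along CDR3 could reshape the loop and account for much of the potency. If so, my new protein might behave like the parent while having the correct mass and a normal circular dichroism spectrum. If the gain comes from positive charge, lysine should work, but the scan cannot tell me which applies.

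The other risks seem covered. Fresh monomer limits accidental seeding, gel filtration removes antibody aggregates, and the irrelevant antibody tests for nonspecific protein effects. Timing will vary between benches, so students should divide each half-time by their own buffer value. A larger ratio at the same concentration means stronger inhibition, although it does not establish tighter binding or identify the step inhibited. A lower plateau alone need not mean fewer fibrils.

Before making 30 mg of each, I'll purify a small batch and compare parent, lysine variant and the original cysteamine conjugate on one plate, using one monomer preparation and the four class concentrations. If lysine gives a clearly greater delay than the parent, I'll scale up. Otherwise, I'll build the practical around low and high doses of the parent to show modest and stronger inhibition.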